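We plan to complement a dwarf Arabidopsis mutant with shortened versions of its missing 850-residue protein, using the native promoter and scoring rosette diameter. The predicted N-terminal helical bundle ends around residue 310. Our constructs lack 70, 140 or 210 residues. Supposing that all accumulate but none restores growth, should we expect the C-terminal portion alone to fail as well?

Best answer: You would be extrapolating from partial removal to total removal. That is risky wherever a retained segment can spoil an otherwise functional molecule. Receptors displayed on yeast illustrate this: keeping a short hydrophobic stretch can nearly abolish recognition of the folded protein, probably through aggregation.

All your constructs keep at least 100 residues of an incomplete bundle, possibly with its hydrophobic core exposed. Their failure could make you underestimate the C-terminal portion and label the bundle essential.

So you can't predict failure. Some proteins regain function when a truncation is extended to remove the whole region, even though shorter versions are abundant and inactive. For your plant protein this is only a suspicion, which a direct test should settle. Delete through roughly 315, 330 and 345, and grow several independent lines of each beside the mutant and a full-length rescue. Check abundance and measure diameters, since partial rescue is easy to overlook. Reproducible rescue would mean that the bundle isn't strictly required for growth under your conditions.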